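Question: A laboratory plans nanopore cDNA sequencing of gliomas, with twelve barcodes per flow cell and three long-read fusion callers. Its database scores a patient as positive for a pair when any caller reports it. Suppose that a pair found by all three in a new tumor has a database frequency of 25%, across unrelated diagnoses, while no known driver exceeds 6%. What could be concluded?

Model answer: The frequency treats one detector's word as sufficient. Such a measure is at least as high as that of the most error-prone detector, however accurate the others are. The 25% could thus reflect a shared artifact, or one caller's false reports of a pair that is real in this tumor. Both can span diagnoses. The second occurs with short reads and is plausible here, so declaring an artifact might discard a driver.

To distinguish them, the laboratory should recover which callers supported each case, and filter on agreement before frequency. It should recount patients with at least two callers agreeing in one sample, and calculate each caller's rate. If only one rate is high, it should discount that vote and pursue the fusion on the other two. If consensus frequency stays above about 10%, an artifact is likelier, though it should inspect whether two noisy callers share the error.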